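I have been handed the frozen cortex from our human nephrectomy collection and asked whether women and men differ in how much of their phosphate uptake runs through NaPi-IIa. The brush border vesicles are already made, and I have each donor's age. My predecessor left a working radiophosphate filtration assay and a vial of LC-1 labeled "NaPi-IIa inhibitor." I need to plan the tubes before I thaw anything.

What would that vial actually measure? LC-1 blocks all three SLC34 transporters, and human vesicles have substantial NaPi-IIb/c activity. I would overstate NaPi-IIa by roughly 20–40 percentage points, and any sex difference might belong to another transporter. I need a selective inhibitor, so I will order BAY-767.

Each preparation gets vehicle, BAY-767 and LC-1 in parallel, in triplicate, in both NaCl and KCl, with 1% DMSO throughout. Ten seconds at 25°C and pH 7.4 should keep uptake linear. First I will titrate both compounds from 1 nM to their 100 µM solubility limit and look for plateaus, since incomplete block would distort the shares.

Subtracting KCl from NaCl uptake gives me V for vehicle, S for BAY-767 and P for LC-1. The NaPi-IIa percentage is 100 × (V − S)/V, NaPi-IIb/c is 100 × (S − P)/V, and non-SLC34 transport is 100 × P/V.

I will check that V ≥ S ≥ P within error, calculate each donor separately, and then compare women and men of similar age.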